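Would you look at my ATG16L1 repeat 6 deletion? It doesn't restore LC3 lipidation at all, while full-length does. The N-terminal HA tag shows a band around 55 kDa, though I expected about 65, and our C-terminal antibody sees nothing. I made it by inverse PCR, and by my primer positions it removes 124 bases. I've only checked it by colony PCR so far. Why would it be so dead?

You've almost certainly made a frameshift: 124 isn't divisible by three, and a premature stop explains both the short HA band and the missing C-terminal epitope.

1. Sequence the whole plasmid, since colony PCR misses small errors.
2. If you still need this deletion, remove 123 or 126 bases, checking the translated junction.
3. Test it alongside full-length and a clean deletion of the entire WD40 domain.

Even in frame, it will probably stay dead. Losing one repeat breaks the propeller, and the remnant can block even starvation-induced lipidation, whereas removing the whole domain tends at most to slow it. This may vary between systems, so check at one and six hours of starvation, with and without bafilomycin. Also rule out low soluble expression or a second mutation. If you're using monensin or another noncanonical trigger, the domain is essential anyway. Either way, failure wouldn't show a specific role for repeat 6. Surface point mutations such as K490A would be more informative.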